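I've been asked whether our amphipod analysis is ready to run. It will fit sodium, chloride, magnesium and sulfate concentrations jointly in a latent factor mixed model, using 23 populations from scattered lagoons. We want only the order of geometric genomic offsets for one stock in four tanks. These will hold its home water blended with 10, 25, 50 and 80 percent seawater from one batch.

Those predictors are strongly correlated, and 23 populations won't separate them well. Noisy coefficients probably inflate offsets more in some environmental directions than others, which would make me consider stacking single-variable fits for ranking real lagoons.

But to swap places, destinations must differ from home in different directions. Every tank lies on one mixing line, so its difference vector is the seawater fraction times a common vector. Its offset is therefore that fraction squared times a common positive number. Bad coefficients can change the number, but not the order.

I'll approve the joint fit as written and report the ranks, which must rise with the seawater fraction.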